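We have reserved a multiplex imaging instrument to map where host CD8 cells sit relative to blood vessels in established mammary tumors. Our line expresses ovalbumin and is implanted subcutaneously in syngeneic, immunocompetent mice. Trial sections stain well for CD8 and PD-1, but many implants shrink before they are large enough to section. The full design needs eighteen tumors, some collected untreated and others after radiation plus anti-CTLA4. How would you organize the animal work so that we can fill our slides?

Build the schedule around one CD8 depletion at implantation. Your shrinking implants probably reflect an early T cell attack, which can defeat a bigger inoculum as well. Lifting that pressure can let tumors form throughout the cohort. Your sections should still be well populated, since CD8 cells rebound by about week three, enter tumors in large numbers and acquire exhaustion markers.

1. Compare anti-CD8 with an isotype control in a few mice, scoring engraftment, growth and infiltration. Experience comes from just one model, so check that spatial patterns are comparable too.
2. On day 0, place 2.5–5 million cells subcutaneously and deliver 200 µg of a validated depleting antibody, such as 2.43, intraperitoneally. Eighteen mice use 3.6 mg, plus an allowance for losses. Use this single dose in both arms.
3. Add undepleted mice that will receive identical radiation and anti-CTLA4, allowing for failed grafts. Even a short interruption of immunity at implantation can leave this combination unable to cure. That remains an untested risk when therapy begins three weeks after anti-CD8, so compare responses directly.
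4. Test blood within several days for depletion and every week for recovery, choosing a detection antibody that still binds in the presence of the depleting one.
5. Take baseline tumors and start therapy at around three weeks. Allow longer for slow recovery if humane endpoints permit.
6. Image CD8, PD-1, LAG-3, CD39, TIGIT, Ki67, CD4 and Foxp3 with your vessel marker.
7. Dissociate a weighed piece of each tumor for flow cytometry with antigen multimer, CD44, CD62L and CD103. Compare CD103 on tumor-specific CD8 cells between depleted and undepleted mice, because normal numbers can conceal a missing resident population.
8. Document the fraction of implants that grew, CD8 cells per gram and peptide-induced interferon gamma. Bright PD-1 staining cannot tell you whether a cell still works.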